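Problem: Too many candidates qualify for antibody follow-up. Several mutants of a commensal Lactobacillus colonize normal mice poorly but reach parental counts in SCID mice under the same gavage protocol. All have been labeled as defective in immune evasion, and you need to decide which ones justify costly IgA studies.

Every label rests on a single dose borrowed from normal mice. In SCID mice, that dose may let poor colonizers catch up, whatever their defect. Before ranking candidates, retest each beside its parent in SCID mice at that dose and at least tenfold lower, ensuring the parent still colonizes reliably. A reproducible gap reveals a function independent of adaptive immunity, though evasion remains possible too. Prioritize mutants that match the parent near its colonization threshold and falter in normal mice only as adaptive responses emerge. Evidence for masking is limited, so establish doses locally.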